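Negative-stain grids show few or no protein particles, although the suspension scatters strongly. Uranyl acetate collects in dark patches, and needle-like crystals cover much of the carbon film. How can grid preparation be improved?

The most likely problem is buffer salt reacting with the stain. Phosphate in particular precipitates uranyl ions, giving dark deposits and crystals, so wash the grid before staining. Poor wetting of the carbon probably adds to the patchiness and would explain the missing particles.

For the next attempt, use this sequence:

- Glow discharge the grids for about 30 seconds at 15 to 25 mA and use them within half an hour. The drop should spread instead of beading.
- Apply 3 to 5 µL of sample for 1 to 2 minutes, trying 0.05 and 0.5 mg/mL, then blot from the edge.
- Touch the grid to three drops of ultrapure water, blotting briefly between them without letting it dry. If the particles are not crosslinked and dislike water, exchange them into 10 to 20 mM HEPES beforehand instead.
- Touch it to one drop of 1 to 2% uranyl acetate, then hold it on a second for 30 seconds. Blot to a thin film and air dry. Spin or filter the stain just before use.

Prepare a stain-only grid and an unwashed buffer-plus-stain grid alongside. Crystals only with buffer confirm the incompatibility. Crystals on both point to old stain or too thick a layer drying down, so make a fresh solution, keep it dark and blot more thoroughly.

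If the background clears but particles remain scarce, extend adsorption to 5 minutes in a humid chamber, or try a polylysine-coated grid for negatively charged particles. Check at low magnification and by DLS too, because a few large aggregates can scatter strongly while leaving most grid squares empty.

Uranyl acetate is around pH 4 to 4.5, which can clump or dissociate some protein particles. In that case, fix with 0.1% glutaraldehyde for 5 to 10 minutes in an amine-free buffer, or switch to 2% phosphotungstate at pH 7, which also tolerates phosphate. If they still do not survive drying, use cryo-TEM.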